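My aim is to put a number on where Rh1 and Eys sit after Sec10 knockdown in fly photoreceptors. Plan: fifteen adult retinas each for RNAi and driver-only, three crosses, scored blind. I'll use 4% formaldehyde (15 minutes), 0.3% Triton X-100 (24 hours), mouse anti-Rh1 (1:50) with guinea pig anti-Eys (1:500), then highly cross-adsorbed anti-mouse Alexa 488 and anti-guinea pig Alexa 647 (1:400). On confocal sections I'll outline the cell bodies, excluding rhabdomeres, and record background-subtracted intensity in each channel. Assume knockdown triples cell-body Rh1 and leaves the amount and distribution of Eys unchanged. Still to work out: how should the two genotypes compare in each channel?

I first wonder whether accumulated Rh1 could produce a false Eys signal. If cross-reaction supplied a quarter of the control cell-body signal at 647 nm, tripling Rh1 would raise that channel by 50%. But the proteins are unrelated, the primaries come from different species, the secondaries are highly cross-adsorbed, and the dyes are spectrally far apart. A rough contribution of 1% would produce only a 2% rise, so I can set that aside.

Next I compare the small cell-body pool with the much larger Rh1 pool in the rhabdomeres, which could consume antibody. Tightly packed microvilli restrict access to much of that antigen, however, and both genotypes carry this sink. Antibody need only label a similar fraction of cell-body epitopes in each. That fraction would have to fall threefold in the knockdown to hide the effect, and tripling a minor pool adds little to total demand. A day in Triton should also give reasonable access through a lightly fixed retina roughly 100 µm deep, so I expect comparable labelling at matched depths.

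The bright rhabdomeres could also spill light into my outlines. Confocal lateral resolution is roughly 0.25 µm, against cell bodies several micrometres across, so a margin of about half a micrometre in cross-sections should exclude most of it, along with Eys in the interrhabdomeral space. Even if residual spill made up 20% of the control reading, a true tripling would still read as 2.6-fold.

I therefore expect background-subtracted cell-body Alexa 488 intensity to be roughly three times the driver-only value, and Alexa 647 intensity to be about the same in both genotypes. I would measure R1–R6, which express Rh1, using identical settings that keep the knockdown cell bodies below detector saturation. Because Eys is mostly secreted, its cell-body signal should be low in both groups, and a difference will be more stable than a ratio if it lies near background.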